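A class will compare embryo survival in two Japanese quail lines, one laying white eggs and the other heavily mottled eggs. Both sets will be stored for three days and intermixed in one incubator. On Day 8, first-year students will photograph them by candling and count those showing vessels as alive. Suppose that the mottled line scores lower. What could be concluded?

Uneven incubation is an unlikely explanation, because the eggs are intermixed. The groups do, however, differ in the window through which they are observed. Whenever a count depends on resolving delicate structures, a poorer window can lower it with no change in what lies behind.

The window here is the shell, and the structures are blood vessels. Mottling probably obscures them, particularly for beginners working from photographs. Living embryos would then be counted as dead mainly in one line, and a difference in visibility reported as an inherited weakness. The result alone would not establish poorer survival.

A better candidate cue comes from crested ibis, whose eggs are also spotted. Seen from the blunt end, a sharp air-cell boundary suggests a living embryo, whereas a blurred one suggests a dead embryo or an infertile egg. The evidence is limited to that species, so the class should test it in both lines. They should photograph both ends on successive days, incubate every egg to term, and open those that fail. Hatched eggs should reveal when the boundary becomes usable. Students should then score it blind against age-matched references, never counting missing vessels as death, and compare their calls with the true outcomes.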